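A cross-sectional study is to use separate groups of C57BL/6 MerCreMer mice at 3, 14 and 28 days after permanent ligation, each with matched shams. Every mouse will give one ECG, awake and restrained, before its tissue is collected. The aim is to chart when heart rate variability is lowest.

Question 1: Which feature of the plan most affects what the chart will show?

The C57BL/6 background does. Restrained MerCreMer mice of that strain lose little variability after infarction, so the chart risks being flat. Their 129/Sv hybrids fall approximately 60–80% below unoperated controls.

Question 2: What should precede the three cohorts?

Since labs obtain different results, compare your own infarcted and sham C57BL/6 mice in ten-minute, day 7 recordings.

Question 3: What follows from that comparison?

Given a clear decrease, retain the strain. Given none, despite confirmed infarcts and adequate numbers, pilot infarcted and sham F1 hybrids, expecting only about half of those infarcted to survive.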